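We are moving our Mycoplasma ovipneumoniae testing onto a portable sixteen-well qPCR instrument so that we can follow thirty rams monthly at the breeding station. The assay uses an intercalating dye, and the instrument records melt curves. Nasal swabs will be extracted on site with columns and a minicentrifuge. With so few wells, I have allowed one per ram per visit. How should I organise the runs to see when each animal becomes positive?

Pair each ram's undiluted well with a 1:10 well, even though that doubles your runs. Nasal extracts can remain so inhibitory after a column that the weaker template detects several times as many animals. With single wells, a change in inhibition between visits could look like a new infection.

Next, switch to nasopharyngeal sampling if you can. It supplies more target alongside less background DNA and less inhibition. Diluting nasal material may still leave most carriers undetected, so a first nasal positive only dates the first detected shedding.

Six rams fit in a run, leaving four wells for controls. Record a detection when either well melts at the correct temperature. Where both amplify, the diluted well should trail by about 3.3 cycles, and a clearly shorter or reversed gap indicates inhibition.

Little is known about how the gain transfers between setups. After the first visit, compare how many rams each template alone detected. Return to single undiluted wells only if dilution recovered nobody and the gaps were near 3.3.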